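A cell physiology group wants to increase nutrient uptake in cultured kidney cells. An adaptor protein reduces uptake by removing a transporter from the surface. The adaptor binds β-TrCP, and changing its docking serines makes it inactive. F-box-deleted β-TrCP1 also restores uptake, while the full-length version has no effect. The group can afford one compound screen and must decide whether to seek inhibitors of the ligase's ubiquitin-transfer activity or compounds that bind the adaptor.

**1. The usual approach would count two agreeing results and choose the ligase screen, although both results test one site. Why could that waste the budget?**

The substitutions remove the docking site, and the truncated receptor masks it. If a different partner uses that site to move the transporter, both treatments would restore uptake while a ligase inhibitor might not. Full-length β-TrCP1 may occupy the site less persistently, so its lack of effect offers no assurance.

**2. What work should precede the choice?**

Begin with independent siRNAs against each paralog and against both, measuring how much protein remains. Confirm that a known β-TrCP-dependent process stops in the same cells.

For every treatment, calculate R = uptake with adaptor / uptake without adaptor. An R near one means activity is abolished, an R matching control siRNA means it is intact, and an intermediate value means it is reduced. Confirm any loss by rescue with siRNA-resistant β-TrCP. Measure surface and total transporter too, because a transporter saved from degradation may remain inside the cell.

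Then perform the deciding experiment. Knock out both paralogs and determine R for the normal adaptor and its serine mutant, with and without β-TrCP add-back.

**3. Which result justifies which screen?**

The ligase screen is justified if knockout reduces the normal adaptor's activity to the mutant's level and add-back restores it. If the normal adaptor retains much of its advantage without β-TrCP, targeting the adaptor is the better choice.

Activity that merely survives siRNA should not decide the purchase, even if the control process stops, because residual ligase may suffice. Experience with this problem comes from a single protein, with inconsistent results across laboratories. The group should therefore check dependence in the very cells it will use to evaluate compounds.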